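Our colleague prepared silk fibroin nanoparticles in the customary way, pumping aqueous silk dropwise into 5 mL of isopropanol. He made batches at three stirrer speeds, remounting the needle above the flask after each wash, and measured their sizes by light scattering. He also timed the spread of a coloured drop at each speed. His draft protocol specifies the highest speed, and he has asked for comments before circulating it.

Repeat the comparison with needle height controlled and crossed with speed. In such a small volume, a few centimetres of fall can accelerate mixing around five- to eightfold, whereas doubling the rpm gives around three- to fivefold. Remounting the needle could thus have distorted the apparent effect of stirring. Height may do nothing in a weakly stirred flask, so a single correction will not serve.

Clamp the tip at three measured distances from the liquid and run all three speeds at each. Record at least four backlit films per setting at 240 frames per second, adding one drop of equivalent base to acidified methyl red and thymol blue. Time the 95% approach of the standard deviation of normalised green intensity to its final value, and judge differences against scatter. The ratios above have limited support and need this local check.

Keep needle wall shear rate, 32Q/(πd³), constant for flow rate Q and bore d, because silk can assemble before mixing. Select on size, polydispersity and yield, since vigorous stirring can sacrifice much of the product.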